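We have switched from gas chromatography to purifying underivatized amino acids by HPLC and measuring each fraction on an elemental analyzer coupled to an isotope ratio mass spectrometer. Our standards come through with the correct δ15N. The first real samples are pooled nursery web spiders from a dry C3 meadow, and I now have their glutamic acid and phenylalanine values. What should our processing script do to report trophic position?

Give spider samples their own line of code: TP = 2 + (δ15N_Glx − δ15N_Phe + 8.4 − 1.89)/7.64, where 8.4 accounts for the C3 baseline. Whatever the instrument, spiders apparently stretch the gap between these amino acids by about 1.9‰, whereas the default equation expects 7.6‰ and so reads roughly 0.75 levels low. Retain 7.64 for the links beneath them. Support for the smaller figure is sparse, so run some meadow herbivores too. The spiders' gap minus theirs gives an approximate ceiling on the true enrichment.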